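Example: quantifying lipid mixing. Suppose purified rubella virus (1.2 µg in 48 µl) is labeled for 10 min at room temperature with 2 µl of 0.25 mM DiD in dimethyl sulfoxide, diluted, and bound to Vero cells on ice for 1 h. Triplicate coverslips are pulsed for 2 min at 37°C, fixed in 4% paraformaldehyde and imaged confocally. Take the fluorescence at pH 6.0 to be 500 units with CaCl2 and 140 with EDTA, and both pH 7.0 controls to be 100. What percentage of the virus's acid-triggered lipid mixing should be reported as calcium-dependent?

I need the acid-triggered signal in each condition, so I subtract the neutral controls. That leaves 400 units with calcium and 40 with EDTA. Before taking the ratio, I want to know whether the handling could have produced that difference.

Could labeling damage the virus? The mixture contains 10 µM DiD and 4% dimethyl sulfoxide for ten minutes before dilution, which is a mild solvent exposure for an enveloped virus. The 0.5 nmol of dye is generous, roughly comparable to the viral lipid present, although only part will insert. Heavy labeling might disable some particles, but both conditions use the same preparation, so that would shrink both responses proportionally. To change the percentage, it would have to alter the calcium requirement itself. Nonspecific damage is unlikely to create a response that needs both acid and calcium.

Could leftover dye or fixation supply the signal? Unincorporated DiD can transfer to cells, and paraformaldehyde does not immobilize lipids. However, neither gives an evident reason for a large increase only with acid plus calcium. DiD fluorescence is essentially insensitive to this pH change, and the neutral controls account for spontaneous transfer and residual quenched fluorescence.

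Could EDTA remove virus or cells? It would have to remove most of them within two minutes to mimic this result. The identical neutral readings argue against that, and major cell loss would be obvious in the images. EDTA also still binds calcium effectively at pH 6.0.

I would report that about 90% of the acid-triggered lipid mixing is calcium-dependent under these conditions, calculated as (400 − 40)/400. The remaining 10% persists in EDTA.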